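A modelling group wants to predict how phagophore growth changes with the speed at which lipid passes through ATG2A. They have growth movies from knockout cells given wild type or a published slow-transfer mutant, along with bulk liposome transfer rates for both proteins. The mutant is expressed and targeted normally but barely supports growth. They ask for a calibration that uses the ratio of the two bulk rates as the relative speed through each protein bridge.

That calibration could mistake missing bridges for slow ones. Lipid crosses only where ATG2A tethers two membranes, so, roughly, flux = bridge number × rate per bridge. The flux ratio therefore gives relative speed only if tethering is equal, which expression and targeting cannot establish. Thin, unquantified in vitro evidence suggests that some such mutants tether poorly.

It follows that you must measure tethering separately. Compare liposome capture by bead-bound membranes across subsaturating protein concentrations, including zero, under the transfer assay's conditions. If capture matches, proceed. Otherwise, model both explanations for the stalled growth.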